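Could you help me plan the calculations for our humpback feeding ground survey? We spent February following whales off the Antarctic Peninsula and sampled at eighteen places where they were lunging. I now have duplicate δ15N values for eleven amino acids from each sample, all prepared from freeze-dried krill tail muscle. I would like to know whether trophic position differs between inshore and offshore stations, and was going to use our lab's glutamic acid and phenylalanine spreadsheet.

Your spreadsheet should do the job. I would hesitate if you had analyzed the whales' own skin, because cetaceans tend to show a compressed glutamic acid–phenylalanine gap and so come out too low. A proline-based estimate is an option there, though its record across laboratories is uneven and it needs verifying on animals whose diets are known. Since your material is krill muscle, that concern does not apply.

1. Inspect the chromatograms and drop peaks too small to give consistent duplicates.
2. Confirm that the spreadsheet computes TP = 1 + (Glu − Phe − 3.4)/7.6, the ordinary form for a food web based on marine algae.
3. Propagate analytical error together with the uncertainty in the two constants.
4. Check the answers against krill biology. Pure grazing should put them near 2, and eating other plankton animals will raise them somewhat.
5. Compare inshore with offshore, treating the station as the unit of replication and allowing for body size.

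A result near 2 would be alarming for a humpback, but it is entirely reasonable for krill.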